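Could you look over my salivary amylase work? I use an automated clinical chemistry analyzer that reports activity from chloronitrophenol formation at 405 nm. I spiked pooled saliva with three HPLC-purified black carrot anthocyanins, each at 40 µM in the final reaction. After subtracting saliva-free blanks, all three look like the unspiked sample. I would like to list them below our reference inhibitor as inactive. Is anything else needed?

Yes, measure rates by heat first. Even purified black carrot pigments can exaggerate the 405 nm signal and hide inhibition, despite your blanks.

Load a titration calorimeter with 1 mM substrate at 37 °C and inject amylase once, to about 5 nM. Record baseline-corrected power until the reaction finishes. Rate equals starting substrate concentration times power divided by total heat. Compare each pigment and your reference at 0, 40 and 100 µM. If only heat reveals inhibition at 40 µM, rank by heat.

Experience varies between labs, so check your isolates alongside cyanidin-3-glucoside.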